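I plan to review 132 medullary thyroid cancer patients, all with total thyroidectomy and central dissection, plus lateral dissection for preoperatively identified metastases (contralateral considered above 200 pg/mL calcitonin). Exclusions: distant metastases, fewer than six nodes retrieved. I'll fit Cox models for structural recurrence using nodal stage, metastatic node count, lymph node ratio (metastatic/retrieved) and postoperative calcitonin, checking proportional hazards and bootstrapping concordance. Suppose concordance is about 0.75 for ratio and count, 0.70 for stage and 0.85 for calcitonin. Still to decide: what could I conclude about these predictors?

Let's begin with what the ratio assumes. It became established in cancers such as gastric and colorectal, where fairly standard resections give comparable denominators. Here, lateral dissection can add many negative nodes, so four positives might be 4/10 or 4/40 depending on the operation. Universal central dissection and the six-node minimum limit the extremes, though some dilution remains. Could that explain the gap from calcitonin? Count has no denominator and also scores 0.75, so dilution is unlikely to be the main reason.

We also rely on predictors being known when follow-up starts. Postoperative calcitonin comes later than pathology, so we should start the clock at a consistent early measurement. High values also prompt imaging, which could bring detection forward and flatter concordance somewhat. Still, its advantage makes biological sense: nodes describe disease removed, while calcitonin after total thyroidectomy reflects disease remaining, and structural recurrence with undetectable calcitonin is uncommon.

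Finally, our precision depends on recurrences, perhaps a few dozen at a rough guess. That could easily leave a 0.05 difference unresolved, while gaps of 0.10–0.15 are more persuasive. Bootstrapping the paired differences will show this.

We can conclude that postoperative calcitonin discriminates structural recurrence best in this cohort, while ratio and count perform moderately and similarly, with a possible small advantage over stage. We have no evidence that ratio beats count. To claim that either adds information beyond calcitonin, we would need to show improvement when it is added to the calcitonin model.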